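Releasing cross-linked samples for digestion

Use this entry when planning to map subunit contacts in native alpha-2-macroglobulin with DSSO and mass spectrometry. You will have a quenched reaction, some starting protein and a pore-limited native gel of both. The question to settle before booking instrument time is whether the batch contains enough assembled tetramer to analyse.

Most people would first inspect the gel and discard anything showing dimers. However, this protein partly splits on such gels after DSSO while remaining mostly tetrameric in solution.

1. Run size-exclusion chromatography before discarding anything, because it shows whether tetramer is recoverable.
2. Include a concentration-matched, solvent-only control to expose preparation or column faults, and fix those first.
3. Collect the tetramer peak without shoulders, which may contain other species.
4. Reject the batch if the control holds but recovery is too low. Otherwise, digest the peak, regardless of gel dimers.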